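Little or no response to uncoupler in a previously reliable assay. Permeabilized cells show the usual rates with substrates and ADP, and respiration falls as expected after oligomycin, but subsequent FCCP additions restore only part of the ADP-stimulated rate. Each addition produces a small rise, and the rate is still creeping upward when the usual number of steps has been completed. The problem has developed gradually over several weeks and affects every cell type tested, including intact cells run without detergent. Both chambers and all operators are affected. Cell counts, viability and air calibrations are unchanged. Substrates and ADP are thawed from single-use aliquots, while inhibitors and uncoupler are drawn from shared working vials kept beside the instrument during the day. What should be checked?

Check the FCCP working vial first, as it has most likely lost potency. A rate that rises with every addition indicates underdosing, and a gradual decline across cell types, chambers and operators points to a shared reagent. Repeated opening and days spent warm and in the light make that vial the main suspect.

Prepare fresh FCCP, preferably from powder, at 1 mM in absolute ethanol. Split one cell suspension between the chambers and titrate old against new in 0.5 µM steps, continuing until the rate plateaus or falls. If the fresh stock restores the usual maximum in the usual number of steps, discard the old one. Avoid starting at any recently increased dose, because fresh FCCP could overshoot and inhibit respiration.

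If both stocks perform poorly, check the FCCP syringe for a blockage or leaking plunger, then check whether the medium's BSA or serum content has changed, since albumin binds FCCP. If a full titration still plateaus low, compare runs with fresh oligomycin and without any, as it can depress uncoupled capacity.

Store FCCP in small, tightly sealed, light-protected aliquots at −20 °C, and replace the shared inhibitor vials with aliquots too. Flag recent runs that never reached a plateau, because they underestimate maximal capacity, although their ADP-stimulated rates remain usable.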